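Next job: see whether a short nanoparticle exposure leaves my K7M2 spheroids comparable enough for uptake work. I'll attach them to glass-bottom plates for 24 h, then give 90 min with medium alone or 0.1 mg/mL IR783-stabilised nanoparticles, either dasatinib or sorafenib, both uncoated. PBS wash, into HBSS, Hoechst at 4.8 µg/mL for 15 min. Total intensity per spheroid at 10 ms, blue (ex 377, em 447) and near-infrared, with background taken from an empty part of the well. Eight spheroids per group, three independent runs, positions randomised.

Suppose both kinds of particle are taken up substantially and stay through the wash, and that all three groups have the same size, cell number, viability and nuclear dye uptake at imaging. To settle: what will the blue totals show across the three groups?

Equal cell number and nuclear dye uptake mean equal Hoechst per spheroid, so a difference would have to come from the particles adding or absorbing blue light. Empty-well background won't correct for either, since the particles sit inside the spheroids.

Could they do enough to matter? IR783 absorbs and emits mainly around 780–810 nm, and its much weaker absorption at 377 and 447 nm should remove little light over a spheroid's depth. Sorafenib absorbs mainly near 265 nm and dasatinib near 325 nm, so both are poorly excited at 377 nm. Any drug emission would have to compete with brightly stained nuclei at just 10 ms, and should be a small fraction of the total. Direct quenching needs contact within nanometres, whereas the particles should be mostly in endosomes and the Hoechst on nuclear DNA.

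I expect the blue totals to be about the same in the medium, dasatinib and sorafenib groups, within normal spheroid-to-spheroid scatter. Uptake will show in the near-infrared, with both particle groups well above the medium control.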